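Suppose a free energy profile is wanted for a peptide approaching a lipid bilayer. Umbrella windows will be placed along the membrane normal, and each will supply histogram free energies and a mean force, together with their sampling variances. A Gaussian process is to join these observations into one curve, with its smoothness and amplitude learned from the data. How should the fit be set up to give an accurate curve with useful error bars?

Estimate the observation noise together with the kernel. If the noise is held at the simulation variances, the learned length scale collapses, giving roughly six times the profile error and twice the uncertainty. This is established for nonaarginine at a bilayer in one dimension, using the model below. The likely cause is model mismatch, which sampling variances omit, although underestimated or correlated sampling error could also be responsible.

Build the joint value and derivative covariance K from w² exp[−(x−x′)²/(2ℓ²)]. Form C by adding diagonal variances σf² for histogram values and σd² for forces, plus 10⁻⁸ jitter. Remove window offsets with P = C⁻¹ − C⁻¹H(HᵀC⁻¹H)⁻¹HᵀC⁻¹, where H marks each histogram value's window and is zero for forces.

For observations y, add log priors to the leave-one-out score ½Σᵢ[ln Pᵢᵢ − (Py)ᵢ²/Pᵢᵢ]. Try broad normal priors on the logarithms of ℓ, w, σf and σd, allowing noise well above sampling error. Run the No-U-Turn sampler and average the resulting profiles. Error bars still tend to be too small, but sampling all four parameters should be your default.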